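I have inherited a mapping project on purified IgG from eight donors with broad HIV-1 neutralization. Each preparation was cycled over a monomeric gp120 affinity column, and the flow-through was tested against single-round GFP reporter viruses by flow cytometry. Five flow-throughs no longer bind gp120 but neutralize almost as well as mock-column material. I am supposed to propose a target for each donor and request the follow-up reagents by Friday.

What has the column actually told me? It removed whatever binds that gp120 preparation. I am tempted to request only apex, interface and gp41 reagents, but a column has the same blind spot as beads. Although familiar N332 monoclonals bind monomers, as many as half of broad N332 responses may largely flow through. I would then give those donors the wrong label.

My first request is therefore single and double N332-supersite glycan knockouts, with matched parents, for all eight donors. I need the doubles because antibodies can fall back on a neighboring glycan. Since I measure IgG concentrations, my fold loss is mutant IC50 divided by parent IC50. Values above two in at least four backgrounds, ideally spanning subtypes, will outweigh an active flow-through.

Alongside these, I will test apex positions 160, 166, 169 and 171 and run gp41 membrane-proximal peptide competition, keeping interface mutants for unexplained activity.

Not every lab sees poorly adsorbed N332 responses, so I will tabulate column results against knockout results donor by donor. My assignments stay provisional until antibodies are isolated.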